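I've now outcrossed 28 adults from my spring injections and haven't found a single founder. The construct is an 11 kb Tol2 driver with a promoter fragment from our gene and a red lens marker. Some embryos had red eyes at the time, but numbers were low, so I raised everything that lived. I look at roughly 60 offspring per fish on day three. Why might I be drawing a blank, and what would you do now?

Most likely, integration was poor. Large constructs tend to transpose less efficiently, and raising unselected fish diluted any founders. I'd work through these in order:

1. Reinject with fresh transposase mRNA, putting 25 pg with 20 to 25 pg of clean plasmid into the cell at the one-cell stage. Raise only red-eyed larvae. Run a small, proven Tol2 construct alongside. If both fail, suspect mRNA or technique. If only yours fails, sequence it, including both arms.
2. The marker may be faint or silenced. Look again on day five and PCR pooled offspring.
3. Sixty embryos can miss transmission of 1 to 2%. Screen 150 to 200, starting with any red-eyed adults, and intercross to test two at once.

If an intact construct still fails, check whether red-eyed larvae die preferentially. A broadly expressed driver, especially Gal4, can kill would-be founders, which calls for inducible expression or a better-tolerated driver such as QF-VPR with QUAS responders. Otherwise, shorten the promoter or try a knock-in.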